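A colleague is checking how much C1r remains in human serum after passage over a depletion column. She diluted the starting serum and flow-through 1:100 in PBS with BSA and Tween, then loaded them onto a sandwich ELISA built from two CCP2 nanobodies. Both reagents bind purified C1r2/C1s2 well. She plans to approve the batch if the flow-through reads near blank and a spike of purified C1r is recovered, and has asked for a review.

Repeat the dilutions with 5 mM EDTA before approving anything. Add 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.05% Tween-20 and 0.5% BSA, and leave out calcium. Use this for the starting serum, flow-through and standards. Capture for two hours at 37 °C, then wash and detect.

As the assay stands, even undepleted serum could look empty. Its C1r belongs almost entirely to the calcium-dependent C1 complex, which probably shields the CCP2 epitopes, and a 1:100 dilution cannot be trusted to free it. Binding to purified tetramer does not establish access when C1q is present. The spike offers little protection either, because added C1r may be visible while endogenous C1r stays concealed.

This remedy rests on slim evidence, so test the starting serum and purified C1r with and without EDTA, looking for an increase in serum alone. Check that extra EDTA adds no signal and that dilution-corrected values agree. A blank flow-through means something only once the starting material is clearly detected.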